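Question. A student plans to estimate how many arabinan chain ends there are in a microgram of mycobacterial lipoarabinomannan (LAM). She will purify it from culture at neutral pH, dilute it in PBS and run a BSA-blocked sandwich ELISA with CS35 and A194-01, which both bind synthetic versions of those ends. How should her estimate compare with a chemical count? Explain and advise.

Model answer. She is equating sites bound with sites present. Whenever some sites are modified or buried, binding gives an undercount. In mouse eggs recovering from DNA damage without microtubules, for instance, a stain for breaks fades although damage persists, probably because disordered chromosomes keep the labelling enzyme out.

Her sites are chain ends, and roughly a third or more of natural ones carry succinate within the epitope. Binding to plain synthetic sugars says little about these. Her estimate will probably be low, suggesting fewer branches than LAM really has.

Mild alkaline deacylation makes LAM saturate this assay at about 8- to 10-fold lower concentration, probably by exposing such ends. It also removes anchor lipids, which impairs adsorption to plastic but carries no net cost in a sandwich.

She should treat half with 0.25 N NaOH, initially for two hours at 37 °C, then neutralise, desalt and titrate beside mock-treated LAM at equal carbohydrate. Because dispersal of aggregates may contribute to the shift, she should take the absolute count from chemical analysis.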